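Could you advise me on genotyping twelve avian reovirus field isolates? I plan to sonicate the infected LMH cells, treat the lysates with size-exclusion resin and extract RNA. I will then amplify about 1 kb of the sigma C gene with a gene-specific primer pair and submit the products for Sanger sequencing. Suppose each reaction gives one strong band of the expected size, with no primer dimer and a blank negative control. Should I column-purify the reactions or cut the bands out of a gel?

A hasty answer would treat these as genome libraries and add host rRNA depletion, costing you about two hours for no useful gain. That step matters when resin-treated field isolates from lysed chicken cells undergo single-primer amplification for genome sequencing. Host nucleic acid survives the resin and competes for reads, sometimes leaving only a few percent viral.

You will be reading one clean, specific amplicon by Sanger sequencing. The trace comes from a primer extending along that abundant product, so there is no shared pool of reads for chicken RNA to take over. The usual procedure is right.

1. Check a small portion of each reaction on a gel beside the negative control, keeping the rest for sequencing.
2. Pass each single-band reaction through a PCR cleanup column. This removes leftover primers and nucleotides, which would interfere with the sequencing reaction. Gel extraction is useful for separating unwanted products, but here it would only add handling and lose DNA.
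3. Elute in water or the buffer your provider recommends, measure the concentration, and dilute to their specification for a 1 kb product.
4. Submit separate forward and reverse reactions, each with one primer. A single read is unlikely to cover the whole product at good quality.
5. Trim the poor ends and primer sequences, then join the two reads. Inspect the traces wherever they disagree, and repeat any weak reads.
6. Look for persistent double peaks, since related viruses in one isolate can give products of the same length. Cutting out the band would not separate those either.
7. Confirm that each consensus matches sigma C, and align it with genotype references.

Use the columns, and send the products for sequencing without depletion.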